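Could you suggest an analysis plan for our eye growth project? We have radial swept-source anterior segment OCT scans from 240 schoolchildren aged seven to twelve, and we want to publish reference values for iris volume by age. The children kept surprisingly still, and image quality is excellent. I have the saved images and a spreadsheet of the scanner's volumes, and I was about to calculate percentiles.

Percentiles from that spreadsheet would probably sit too low. Even in excellent images, automatic outlines tend to miss the dim iris root and the pupil margin, losing up to about a tenth of the volume on average in older adults. That figure is unverified in children, so measure your own. In a subset spanning your ages, extend every slice's outline to the ciliary body junction, which matters most, and to the pupil edge. Get a second reader's check and recompute. Use the paired differences to estimate your offset, but correct every eye for publication if they vary widely.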